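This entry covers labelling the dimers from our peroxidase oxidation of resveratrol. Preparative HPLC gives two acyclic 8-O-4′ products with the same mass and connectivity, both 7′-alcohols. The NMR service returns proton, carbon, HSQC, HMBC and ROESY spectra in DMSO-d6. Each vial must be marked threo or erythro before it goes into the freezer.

The solvent matters here, because DMSO leaves both isomers with J(7′,8′) near 6 Hz.

1. Set aside those couplings and the ROESY, since neither distinguishes these alcohols or their 7′-ethers.
2. Locate C-7′ and C-8′ by HSQC and HMBC, using identical sample conditions because the differences are small.
3. Pencil in threo where both shifts are higher, since threo typically lies 0.5–1 ppm downfield.
4. Rerun both in acetone-d6, because there threo gives about 7 Hz and erythro about 1 Hz less.
5. Mark conflicting results as tentative, since neither criterion is widely tested.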